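An antiviral coating that performs no better than bare stainless steel is easily dismissed as useless. Yet during long wet contact, steel itself can sharply reduce the recoverable amount of some viruses. Both surfaces may be working, which becomes apparent beside inert plastic. A comparison shows only how far a treatment exceeds its reference, however active that reference is.

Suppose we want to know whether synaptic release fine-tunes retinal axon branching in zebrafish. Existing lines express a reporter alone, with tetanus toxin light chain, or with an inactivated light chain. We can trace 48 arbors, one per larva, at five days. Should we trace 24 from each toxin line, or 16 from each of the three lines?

The first design gains precision, but rests on a reference that has itself been manipulated. If that reference moves in the treatment's direction, their shared movement disappears from the result. The inactivated protein corresponds to the steel, and reporter-only fish to the plastic. Fine-tuning could be underestimated or missed.

In zebrafish this is only a suspicion. It arises because the fly's inactivated toxin, IMPTNT-V, can slightly alter branching and may retain some activity, although the evidence is thin.

Choose three groups of 16, matched for driver and background. Estimate active minus reporter-only for the total change, inactivated minus reporter-only for the control's own effect, and active minus inactivated for the additional effect. Give each a confidence interval.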